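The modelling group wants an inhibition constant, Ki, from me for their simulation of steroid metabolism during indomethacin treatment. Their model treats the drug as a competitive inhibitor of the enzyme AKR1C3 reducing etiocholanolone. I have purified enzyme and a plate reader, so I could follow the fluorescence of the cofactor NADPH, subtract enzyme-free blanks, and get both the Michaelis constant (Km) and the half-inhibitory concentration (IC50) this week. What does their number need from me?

For simple competitive inhibition, Ki = IC50/(1 + [S]/Km), where [S] is the etiocholanolone concentration. Everything rests on the IC50, and my plate won't supply it. With this enzyme, steroid and drug, some blanks lose fluorescence faster than the reactions, especially at high doses. Subtraction gives activities below zero and far above 100%. I would still get a Km without the drug, which could easily fool me into trusting the rest.

So I need to measure the product, 5β-androstane-3α,17β-diol, by gas chromatography–mass spectrometry (GC-MS). I'll incubate with 7 µM steroid and 0.1–100 µM indomethacin, alongside blanks and solvent-matched controls, and stop with cold acetonitrile while product is still rising linearly. Then I'll add methyltestosterone as internal standard, extract, silylate and quantify against standards. Fitting percent activity against log dose should put the IC50 around 5 µM.

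Could the plate at least provide Km? For this reaction it runs about 40% below the GC-MS value, which would pull Ki down too. I'll book enough GC-MS time for both series.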